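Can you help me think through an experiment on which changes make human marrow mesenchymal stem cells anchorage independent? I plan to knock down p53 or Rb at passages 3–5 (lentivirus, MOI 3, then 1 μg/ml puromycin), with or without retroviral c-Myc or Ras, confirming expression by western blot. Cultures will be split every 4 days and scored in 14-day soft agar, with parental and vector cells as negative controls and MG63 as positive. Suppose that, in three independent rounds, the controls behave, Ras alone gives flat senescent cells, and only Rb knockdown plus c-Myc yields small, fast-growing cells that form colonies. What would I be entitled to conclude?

If the conclusion proved wrong despite well-behaved controls, the likeliest hidden fault would be that the colonies did not come from the donor's cells. MG63 is handled alongside them, a few stray cells could overtake a slow primary culture over repeated splits, and the result would be small, fast-growing cells that grow in agar. Western blots would not establish their origin.

To explain this pattern, however, MG63 would have to enter the same arm in three independent rounds while sparing the parental, vector and other transduced cultures. If it entered before selection, it would also have to survive puromycin. A contaminated virus stock, including one carrying packaging cells, could recur between rounds, but should also affect the other arms receiving that Rb or c-Myc virus. Contamination is therefore unlikely, and a short tandem repeat profile matched to the donor would settle it cheaply. The biology also fits: Ras alone provokes senescence in primary cells, whereas Rb loss weakens that kind of arrest and c-Myc drives growth.

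A second possibility is that passaging selects rare cells with an additional change. Reproducibility makes a freak event unlikely, though it cannot exclude a commonly acquired cooperating one. This would limit a claim that two changes are the whole mechanism, but would not overturn the finding that the combination produces the phenotype. Colony frequency soon after selection would indicate how direct the effect is.

The supported conclusion is that Rb knockdown and c-Myc overexpression cooperate to confer anchorage-independent growth on these marrow stem cells, while neither alone, nor any other combination tested, does so under these conditions. The negative arms do not show that p53 loss or Ras can never contribute. Tumorigenicity, immortality and generality across donors remain separate claims needing their own tests.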